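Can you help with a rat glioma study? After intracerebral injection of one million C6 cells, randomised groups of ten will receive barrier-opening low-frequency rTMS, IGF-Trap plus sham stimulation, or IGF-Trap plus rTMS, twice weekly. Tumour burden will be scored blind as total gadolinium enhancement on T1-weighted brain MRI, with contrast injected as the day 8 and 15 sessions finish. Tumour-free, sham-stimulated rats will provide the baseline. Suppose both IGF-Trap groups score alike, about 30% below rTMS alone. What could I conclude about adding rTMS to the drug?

Start with what the scan measures. Gadolinium enhancement marks where contrast escapes from vessels, so it tracks tumour burden only if leakiness is comparable between groups. Your rTMS is chosen to open the barrier, and you inject contrast just as the session ends, when that effect should be active. Stimulated rats can therefore show extra enhancement in the tumour margin and surrounding brain, while the drug-plus-sham rats do not. Tumour-free, sham-stimulated animals cannot correct for this because their barriers were never opened.

The size of the effect is unknown, but it needn't be dramatic. Set rTMS alone at 100 and both drug groups at 70. If, purely for illustration, stimulation contributes 20 units, the tumour-related signals are 80 for rTMS alone, 70 for drug alone and 50 for the combination. A benefit of nearly 30% from adding rTMS would have disappeared. Although C6 cores are already leaky, modest enhancement across a larger volume of stimulated brain could plausibly add that much to a total score.

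Repeated stimulation might also cause injury, with oedema or persistent leakage. That is much less likely at low frequency, and should be small beside the damage from a growing glioma. The intended, reversible opening is enough to create the problem.

You couldn't conclude that rTMS adds nothing. The bias works against the combination, so equal scores may well conceal smaller tumours in that group, though they don't prove it. The comparison between the two stimulated groups is better matched and supports an effect of IGF-Trap in the presence of rTMS. To learn what rTMS adds, give contrast and scan before that day's session, or after a delay shown to allow barrier closure in stimulated, tumour-free rats. Then confirm tumour volume histologically, which could also rescue the comparison if the scans have already been done.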